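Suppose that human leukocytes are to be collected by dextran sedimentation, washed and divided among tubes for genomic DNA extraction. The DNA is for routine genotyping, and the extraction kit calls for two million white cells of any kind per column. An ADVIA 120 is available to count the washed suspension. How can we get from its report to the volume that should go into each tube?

Begin with how the report is built. The analyser detects leukocytes and assigns them to classes, using peroxidase staining to distinguish neutrophils from monocytes. Let N, M and R be the true concentrations of neutrophils, monocytes and all remaining leukocytes. The total is T = N + M + R.

Isolation with dextran or Histopaque weakens the peroxidase signal of human neutrophils on this instrument, so an unknown fraction f lands in the monocyte gate. The report then shows N(1 − f) neutrophils and M + fN monocytes. Anyone needing either figure would have to identify the cells another way, for example on a stained cytospin.

Now add the reported classes:

N(1 − f) + (M + fN) + R = N + M + R = T.

The unknown fraction cancels. Since the kit accepts white cells of any kind, T is the only quantity required, and no slide is needed. Mix the suspension, read the analyser's total and express it in cells per millilitre. Then dispense 2,000,000/T millilitres into each tube.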